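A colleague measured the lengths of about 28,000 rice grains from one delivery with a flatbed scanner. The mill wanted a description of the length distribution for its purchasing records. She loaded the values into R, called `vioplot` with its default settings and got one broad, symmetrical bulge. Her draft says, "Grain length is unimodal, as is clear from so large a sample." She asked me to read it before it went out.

That bulge cannot justify "unimodal". Default `vioplot` can merge two equal groups about 2.5 within-group standard deviations apart, even with tens of thousands of grains, probably because it smooths away the valley. She should run `diptest::dip.test(x)` on the unrounded lengths and replot them with `DataVisualizations::MDplot(x)`. A small p-value is evidence against one mode, however smooth the violin looks. If neither check finds anything, she should write "no evidence of multimodality", name both functions, and state what separation they detect in simulated two-group samples of her size.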